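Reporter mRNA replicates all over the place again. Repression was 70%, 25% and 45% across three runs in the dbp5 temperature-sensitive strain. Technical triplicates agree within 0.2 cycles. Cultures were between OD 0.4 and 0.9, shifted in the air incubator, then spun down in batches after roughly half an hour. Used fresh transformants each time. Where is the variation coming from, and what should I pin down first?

Pin down the temperature shift first. Flasks warm slowly in air, and batch spins add variable time and cooling, so each sample gets a different export block. Your tight triplicates clear the qPCR pipetting.

- Shift by adding an equal volume of 49°C medium to a 25°C culture, then move to a 37°C shaking water bath.
- Stagger the starts and harvest at exactly 30 minutes by rapid filtration and freezing in liquid nitrogen.
- Start every culture at OD 0.4 to 0.5, since density can affect expression.
- Run three transformants in parallel, each with matched controls, since plasmid copy number varies.

If those agree, handling was the likely cause. If not, compare regulator levels, check reference RNA stability at 37°C, and confirm the block by oligo(dT) FISH. Integrate the reporter if clones still differ.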